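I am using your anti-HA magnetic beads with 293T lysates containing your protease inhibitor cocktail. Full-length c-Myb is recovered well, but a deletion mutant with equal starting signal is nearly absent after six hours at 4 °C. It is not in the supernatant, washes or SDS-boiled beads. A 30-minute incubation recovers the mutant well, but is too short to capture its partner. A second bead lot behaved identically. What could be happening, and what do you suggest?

The mutant is most likely being degraded in the lysate during the long incubation. Good recovery at 30 minutes shows that the tag binds, and absence from every fraction argues against a bead problem. A deletion can expose an unstructured region, and general protease cocktails do not effectively block the proteasome, which can remain active in cold lysate.

These are the possibilities, likeliest first:

1. The proteasome is degrading it. Add 20 µg/mL MG132 (about 42 µM, a 1:500 dilution of a 10 mg/mL DMSO stock), or 1 µM bortezomib, fresh to the lysis and binding buffers alongside the cocktail. Pretreating cells with 10 µM MG132 for two to four hours may also help, but does not replace inhibitor in the lysate.
2. Another protease is destroying it or clipping off the tag. Add fresh 1 mM PMSF and, if the interaction tolerates it, 2 mM EDTA. Reprobe with a c-Myb antibody against a retained region, since a smaller, HA-negative band would reveal clipping.
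3. It is aggregating or sticking to the tube. Use low-binding tubes with 0.1 to 0.5% NP-40 and 10% glycerol. Check the stacking gel and rinse the emptied tube with hot SDS sample buffer to look for it.

To distinguish these, hold mutant lysate at 4 °C without beads, with DMSO alone, with MG132, or with PMSF plus EDTA. At 0, 2 and 6 hours, add SDS buffer directly to a separate tube of each and blot for HA and c-Myb. Rescue tells you which additive to use, though MG132 also inhibits calpains and some cathepsins, so it does not prove that the proteasome is responsible. If signal survives in all these whole samples, suspect aggregation or adsorption.

Then repeat the IP with the protective additive for one to two hours, or longer if the mutant now survives, using concentrated lysate to speed partner capture and treating full-length c-Myb and controls identically. If the mutant still disappears, crosslink intact cells with 1 mM DSP for 30 minutes, quench with Tris and use your short IP. Compare partner signal at similar bait recovery, since the deletion may also change the interaction itself. Divide bound partner by its input too, as the two constructs may affect its level differently.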